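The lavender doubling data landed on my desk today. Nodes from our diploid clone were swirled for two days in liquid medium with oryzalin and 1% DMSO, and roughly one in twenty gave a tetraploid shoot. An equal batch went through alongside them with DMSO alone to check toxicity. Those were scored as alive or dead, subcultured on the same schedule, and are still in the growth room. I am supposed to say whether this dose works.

I should put the DMSO-only shoots through the cytometer before answering. Agitation in medium with solvent can sometimes yield tetraploids and mixoploids by itself, and survival scores cannot reveal that. How often is uncertain, but it could explain our whole yield.

I will sample one shoot per survivor in both batches, tally mixoploids separately, and calculate tetraploids per starting node. Then I will subtract control from treated, attach a confidence interval and run Fisher's exact test. Unless oryzalin clearly comes out ahead, I can only write that its contribution is unresolved.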